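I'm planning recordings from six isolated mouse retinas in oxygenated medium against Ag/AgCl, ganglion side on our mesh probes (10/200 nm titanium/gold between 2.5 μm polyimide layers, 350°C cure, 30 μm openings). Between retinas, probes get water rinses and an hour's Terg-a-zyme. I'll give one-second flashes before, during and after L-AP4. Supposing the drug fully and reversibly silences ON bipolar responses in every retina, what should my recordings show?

Your cleaning routine is standard for rigid electrode arrays, where it relies on inert metal, resistant insulation and mechanical support, so it is worth asking whether a thin mesh qualifies. Gold and polyimide cured at 350°C are not protease substrates. Polyimide does hydrolyse in strong or hot alkali, but Terg-a-zyme is only mildly alkaline, and your total exposure is about five hours. That is very unlikely to breach 2.5 μm of insulation. The tracks also lie near the neutral bending plane between equal layers, so gentle flexing strains them very little. A tear from handling would give persistently dead or noisy channels, which an impedance check would reveal. It could not selectively remove ON responses and restore them on washout.

The other risk is mistaking a remaining onset signal for incomplete block. L-AP4 activates mGluR6 on ON bipolar cells, holding them in their dark-like, hyperpolarised state. Photoreceptors still respond, and OFF bipolar cells still receive input through ionotropic receptors. A slow deflection at light onset, or a pause in OFF-cell firing, is therefore expected even with complete block.

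Before the drug, you should see bursts at light onset, offset or both, depending on the channel. During L-AP4, the normal short-latency ON bursts and sustained ON firing should disappear, and ON–OFF units should retain their offset response. OFF responses should persist, although their size, timing and background firing may change as crossover inhibition is lost, and occasional delayed onset responses can emerge through the OFF pathway. This assumes flashes bright enough to drive cones, since very dim OFF responses depend on rod bipolar cells and would also be suppressed. In the slow signal, any b-wave-like component should vanish, leaving photoreceptor, glial and OFF components. Washout should restore the ON responses, and I would expect the same pattern in the sixth retina as in the first.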